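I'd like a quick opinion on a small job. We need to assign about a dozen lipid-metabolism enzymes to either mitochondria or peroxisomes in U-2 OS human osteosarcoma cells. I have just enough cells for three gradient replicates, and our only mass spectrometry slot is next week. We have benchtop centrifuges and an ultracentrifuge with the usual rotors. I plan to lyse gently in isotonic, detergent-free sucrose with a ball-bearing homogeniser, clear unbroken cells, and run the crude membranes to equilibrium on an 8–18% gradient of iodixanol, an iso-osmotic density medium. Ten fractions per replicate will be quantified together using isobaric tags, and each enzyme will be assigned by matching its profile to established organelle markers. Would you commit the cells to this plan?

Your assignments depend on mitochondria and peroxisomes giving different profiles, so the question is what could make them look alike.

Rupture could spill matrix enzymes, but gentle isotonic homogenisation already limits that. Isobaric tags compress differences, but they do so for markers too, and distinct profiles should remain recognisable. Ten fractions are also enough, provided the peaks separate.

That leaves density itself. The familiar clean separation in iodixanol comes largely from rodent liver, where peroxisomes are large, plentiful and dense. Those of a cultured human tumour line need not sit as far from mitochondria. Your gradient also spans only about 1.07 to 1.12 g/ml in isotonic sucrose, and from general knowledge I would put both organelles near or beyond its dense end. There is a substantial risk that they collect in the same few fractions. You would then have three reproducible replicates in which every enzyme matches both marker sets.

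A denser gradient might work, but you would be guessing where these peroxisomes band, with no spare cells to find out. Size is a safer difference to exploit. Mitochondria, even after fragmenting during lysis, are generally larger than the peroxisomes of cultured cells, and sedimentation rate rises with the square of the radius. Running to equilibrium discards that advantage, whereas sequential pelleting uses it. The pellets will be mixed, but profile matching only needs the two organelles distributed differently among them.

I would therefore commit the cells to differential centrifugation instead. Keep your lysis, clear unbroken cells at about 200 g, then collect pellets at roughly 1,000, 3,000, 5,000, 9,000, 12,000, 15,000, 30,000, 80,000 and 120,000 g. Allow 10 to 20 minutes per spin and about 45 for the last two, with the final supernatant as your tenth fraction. Can you know that this has worked before using your only slot? Size favours the separation but does not guarantee it, because small mitochondrial fragments can sediment like large peroxisomes. Laboratories get mixed results with this pair across different materials and methods, so you need to see the separation in your own preparation.

Take just the first replicate through the spins this week, and run a little of every fraction on a western blot for TOM20 and PEX14, which mark the mitochondrial and peroxisomal membranes. Both will probably appear in several pellets, and that is acceptable. What you need is for the mitochondrial signal to be weighted towards the slower spins and the peroxisomal signal towards the faster ones. Should the two track each other, move more of your steps into the range where they pellet, while the other cells are still unlysed.

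When the blot shows distinct distributions, fractionate the remaining replicates the same way, then tag them and match each enzyme to the markers across all ten fractions. I expect stepped pelleting to distinguish these organelles better than the 8–18% gradient would, and with that check passed I would commit the slot to it.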